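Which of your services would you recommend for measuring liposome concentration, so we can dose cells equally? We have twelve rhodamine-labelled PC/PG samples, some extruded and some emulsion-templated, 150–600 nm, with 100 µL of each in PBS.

I'm an AI assistant and don't offer lab services, but I'd ask a core facility to quantify both PC and PG by LC-MS with internal standards. Vesicles made by fusion in fluorinated-oil droplets can lose more PC and rhodamine-PE than PG, so measuring only PC or dye could lead you to overdose those samples. They would also be more negative, which can affect uptake. The shift is uncertain for other formulations and emulsion methods, so send your starting mix for comparison.

A phosphorus assay also gives total phospholipid, but PBS would swamp a Bartlett assay unless you extract the lipid first.

For the extruded samples, an enzymatic PC kit needs only a few microlitres and tolerates PBS. Take about 10 µL of each sample and run duplicates at two dilutions, such as 1:20 and 1:100 for millimolar stocks. Make sure the assay buffer contains detergent so all the lipid is accessible, then divide by the PC mole fraction to get total lipid. For emulsion samples, that fraction must be measured.

For relative doses among samples with the same recipe and method, a plate reader is quicker. Dilute 2 to 5 µL into 100 µL of 1% Triton X-100 and read at about 560 nm excitation and 590 nm emission, against your starting lipid mix in the same detergent. Agreement with the kit doesn't confirm total lipid, since dye and PC can be lost together.

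If equal dosing means equal particle numbers, ask for nanoparticle tracking analysis. It typically needs a thousandfold or greater dilution in filtered PBS, so 5 µL is usually enough. Include a lipid-free emulsion blank, since residual oil droplets also get counted.

Decide which you want to match first, because a 600 nm liposome carries about sixteen times the lipid of a 150 nm one. For most uptake or toxicity comparisons, I'd dose by total lipid and report size and zeta potential alongside it.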